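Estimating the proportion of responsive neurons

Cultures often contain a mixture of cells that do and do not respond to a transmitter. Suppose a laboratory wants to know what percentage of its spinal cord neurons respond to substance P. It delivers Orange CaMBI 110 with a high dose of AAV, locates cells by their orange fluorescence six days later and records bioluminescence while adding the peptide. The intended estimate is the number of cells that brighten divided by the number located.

This ratio assumes that every fluorescent cell can report calcium. Strong expression of Orange CaMBI 110 breaks that assumption by producing puncta. Punctate neurons are easy to locate, yet emit little bioluminescence and fail to report stimulation. If half the counted cells are affected, the estimate falls to roughly half its true value.

The chief remedy is earlier recording. With high viral doses, aim for day 4 after transduction, because much of the culture may be punctate a day later. Provide repeat sessions through staggered transductions. This window is approximate and may come later with less virus, so establish it locally by counting puncta each day from day 3. Begin when fluorescence is uniform and a companion dish brightens in about 30 mM potassium. Dimness justifies waiting only when the fluorescence is also faint and diffuse.

Classify cells from high-magnification images before inspecting responses. Then divide the number of diffuse responders by the number of all diffuse cells, and give the excluded fraction alongside. A largely punctate day 6 experiment should be repeated with fresh cultures.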